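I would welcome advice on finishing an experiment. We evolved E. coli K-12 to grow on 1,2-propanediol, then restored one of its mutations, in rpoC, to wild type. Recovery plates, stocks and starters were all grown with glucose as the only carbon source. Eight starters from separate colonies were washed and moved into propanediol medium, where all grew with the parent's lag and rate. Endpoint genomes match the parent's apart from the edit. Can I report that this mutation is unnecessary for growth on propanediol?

Curves like these arise when most of the inoculated cells can already use the substrate. Each culture starts with about the same number of capable cells, so independent cultures rise together and track the parent.

Growth after a reversion can mislead when the starter contains the test substrate alongside a rescuing nutrient. If many mutations can restore the phenotype, suppressors may multiply there, pass through the washes, and grow in the assay, usually with erratic lags. Your revertants were raised on glucose alone and first met propanediol in the assay, so it had no earlier opportunity to select anything. The matching curves and unchanged genomes agree with that.

Go ahead with the ordinary analysis. Estimate each culture's growth rate from the slope of the natural logarithm of blank-corrected OD against time during exponential growth. Show the individual curves, and give the difference from the parent with its confidence interval. Then report that the rpoC mutation is dispensable for growth on propanediol in this background under your conditions. There is no reason to change the starter medium or repeat the experiment.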